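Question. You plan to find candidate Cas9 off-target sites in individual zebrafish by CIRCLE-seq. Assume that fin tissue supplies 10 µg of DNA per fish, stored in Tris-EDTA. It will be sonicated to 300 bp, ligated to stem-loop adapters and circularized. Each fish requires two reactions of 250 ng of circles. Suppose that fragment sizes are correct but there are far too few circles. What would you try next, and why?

Model answer. An early step is being judged by one property, length, while later steps select for another, the ability to be joined. Material can pass such a check and still be mostly unusable. If both ends must react, the loss is squared: when one end in ten works, one molecule in a hundred survives.

Here the size check says nothing about whether sonicated ends accept adapters, and exonucleases destroy any fragment lacking one. End damage is a plausible, untested explanation for poor recovery. Blaming the size of the fin could lead us to pool fish needlessly and lose the individual results.

I would change the fragmentation before gathering more tissue, because low circle yield isn't a fixed cost. Limited evidence from mouse work puts enzymatic recovery near 7%, against a nominal 1% for sonication. In zebrafish, that gain is only a suspicion until piloted.

I would exchange the DNA into EDTA-free buffer, since EDTA inhibits the enzymes, and use spare fin DNA to find the digestion time that gives 300 bp. I would then process 3.5–4 µg and measure the purified circles. Recovery above 5% would let 10 µg supply both reactions, and only a lower figure would justify more tissue.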